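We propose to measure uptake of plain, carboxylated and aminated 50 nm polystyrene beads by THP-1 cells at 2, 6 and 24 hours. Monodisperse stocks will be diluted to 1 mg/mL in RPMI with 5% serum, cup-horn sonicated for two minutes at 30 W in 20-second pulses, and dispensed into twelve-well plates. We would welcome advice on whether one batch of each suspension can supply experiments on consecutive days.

Reviewer's comment: The scheduling question assumes that all three batches start out equivalent because they are handled alike. A standard condition can be comfortable for one subject and outside another's working range, making a conditional defect look intrinsic. Some mutant fly nerves, for unknown reasons, fail to compensate for blocked muscle receptors in the customary low-calcium saline, yet manage at physiological calcium. Normal nerves cope with both, so the controls give no warning.

Your plain and carboxylated beads will be just as reassuring, since they disperse well at this setting. The aminated beads aggregate under it, and their altered uptake would be attributed to their amine groups.

Please do not accept those clumps as the price of using serum. With vortexing alone, aminated beads begin mostly single despite losing nearly all their zeta potential. Why sonication harms them is unexplained. Add a light-scattering comparison of sonicated and unsonicated aliquots, aiming for one main peak and a polydispersity index near 0.2 or below. Even vortexed aminated beads drift to roughly 0.6 over a day at 37°C, so schedule a fresh suspension immediately before each dosing, and remeasure at 24 hours before interpreting that time point.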